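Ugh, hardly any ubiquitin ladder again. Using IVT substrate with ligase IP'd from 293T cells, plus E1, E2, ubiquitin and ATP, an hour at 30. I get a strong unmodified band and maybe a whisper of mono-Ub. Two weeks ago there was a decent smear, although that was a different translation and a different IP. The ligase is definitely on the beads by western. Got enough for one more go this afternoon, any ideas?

My bet is a less active IP, since a western shows that the ligase is there but not that its partners or activity survived. Next come tired E1, E2 or ATP, then deubiquitinases in the translation. I'd cover all three this afternoon:

- Use two or three times more beads, freshly prepared if possible. Finish washing in reaction buffer without EDTA, drain them well, and shake during the reaction.
- Thaw fresh aliquots. In 20 µl, aim for 100 nM E1, 1 µM E2, 50 to 100 µM ubiquitin, 2 mM ATP, 5 mM magnesium chloride and 0.5 mM DTT.
- Keep the translation to about 2 µl and add 2 µM ubiquitin aldehyde if you have it. Avoid NEM, which kills E1 and E2.

First, incubate E1, E2, ubiquitin and ATP for five minutes and run a nonreducing gel. If there is no charged E2, replace those reagents before spending your beads.

Run the real reaction for 90 minutes beside a no-ligase control, plus the old translation if any remains. Elute in sample buffer and keep the stacking gel, where long chains can hide.

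Blot some for ubiquitin too. A ligase-dependent smear with unmodified substrate suggests a recognition problem, such as missing phosphorylation. No smear points to the IP, so remake it with gentler washes and coexpress any partners.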